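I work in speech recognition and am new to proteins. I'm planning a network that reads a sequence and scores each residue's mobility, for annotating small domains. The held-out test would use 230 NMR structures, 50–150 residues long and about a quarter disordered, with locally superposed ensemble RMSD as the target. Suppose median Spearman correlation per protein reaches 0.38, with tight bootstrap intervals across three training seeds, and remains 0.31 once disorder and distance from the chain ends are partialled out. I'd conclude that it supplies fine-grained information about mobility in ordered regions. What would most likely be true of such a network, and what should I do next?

The tight intervals suggest the correlation is reproducible, and your adjustment deals with two easy sources of success, disordered stretches and floppy ends. Assuming the test proteins are not close relatives of the training set, I would believe there is a remaining signal. What matters is what that signal represents.

Ensemble RMSD is not a direct recording of motion. An NMR ensemble is a set of models fitted to experimental restraints, and they spread out wherever those restraints are sparse, whether or not the residue moves much. Helices and strands are usually tightly restrained, while loops and turns are less so. Local superposition reinforces this contrast, because short pieces of regular structure, especially helices, overlay very closely.

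So after removing disorder and end effects, your target still contains a strong distinction between loops and regular structure. Ordered regions include plenty of loops, and these are fairly easy to recognise from sequence, partly through glycine, proline and patterns of hydrophobic residues. A network that learned only that distinction could plausibly reach 0.31. It would be like a score that appears to track phonetic detail but mostly separates vowels from consonants. More seeds or bootstrap samples would not expose this.

My expectation, with moderate confidence, is that your network would mainly be detecting secondary structure, with little ability to rank mobility within a helix, strand or loop. That could be useful annotation, but the proposed result would not establish fine-grained information.

Next, assign secondary structure from the test coordinates with DSSP and repeat your adjusted correlation within each class of ordered residues, comparing against a simple baseline built from predicted secondary structure and amino acid type. If an advantage survives, confirm it against backbone order parameters from NMR relaxation before calling it mobility. Until then, describe the output as a coarse flexibility score.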